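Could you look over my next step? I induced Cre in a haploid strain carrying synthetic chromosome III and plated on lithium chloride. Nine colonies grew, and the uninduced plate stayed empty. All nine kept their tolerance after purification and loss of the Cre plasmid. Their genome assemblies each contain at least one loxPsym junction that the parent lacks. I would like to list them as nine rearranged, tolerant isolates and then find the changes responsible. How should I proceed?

Backcross each isolate to a wild-type strain of the opposite mating type, and score the spores on the lithium concentration you used for selection. You can list the nine just as you propose.

That description would be doubtful if it rested on the empty uninduced plate, because an induced culture can yield many tolerant colonies that never recombined. You have a new junction in every genome, so their status is already known. There is no need to repeat the selection with a Cre reporter or to estimate a rearranged fraction.

Type the spores with PCR tags that distinguish synthetic from native chromosome III, and look for regions inherited along with tolerance. Compare those regions with your assemblies, giving priority to junctions shared by isolates that arose independently. Then recreate each promising change in the parent and test it on lithium beside the original isolate. If a junction leaves all coding sequences intact, measure expression of its neighbors, since an inversion can turn a gene down by separating it from its 3′ untranslated region.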